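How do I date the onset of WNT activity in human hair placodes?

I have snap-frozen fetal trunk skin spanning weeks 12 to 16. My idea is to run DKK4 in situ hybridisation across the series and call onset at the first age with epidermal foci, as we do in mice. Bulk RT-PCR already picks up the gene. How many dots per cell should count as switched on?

No threshold will rescue that readout. Native human placodes express other WNT targets while DKK4 stays essentially invisible, even with positive PCR, so you could wrongly conclude that signalling never starts. Locate placodes with EDAR and assess LEF1 there instead.

Human evidence is sparse, so check DKK4 alongside, expecting a blank. Validate its probe on fresh human explants given 250 ng/mL WNT3A plus 500 ng/mL RSPO2 for about 20 hours, against vehicle. If they stain, call blank native placodes "below detection". Exclude explants from your timeline, because culture itself induces DKK4.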